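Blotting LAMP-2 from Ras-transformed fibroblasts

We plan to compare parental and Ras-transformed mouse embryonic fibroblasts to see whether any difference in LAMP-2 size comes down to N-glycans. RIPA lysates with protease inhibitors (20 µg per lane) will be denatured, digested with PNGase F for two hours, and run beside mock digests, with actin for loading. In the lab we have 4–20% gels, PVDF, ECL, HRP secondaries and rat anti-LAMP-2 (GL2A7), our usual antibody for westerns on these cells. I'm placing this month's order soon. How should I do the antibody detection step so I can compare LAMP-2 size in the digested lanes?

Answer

Your gels should comfortably cover both mature LAMP-2, around 100–120 kDa, and the digested protein, probably around 40–50 kDa. Two hours of PNGase F is also reasonable for denatured lysate, provided the usual nonionic detergent is there to counter the SDS. O-glycans will remain, so a residual size difference would not necessarily mean a different polypeptide, but that still answers whether N-glycans explain everything.

The bigger question is whether GL2A7 will see the product. Your routine westerns show that it recognises glycosylated LAMP-2. It binds the heavily glycosylated luminal region, though, and PNGase F both removes those sugars and converts the attachment asparagines to aspartates. If its single epitope depends on either, you could get lovely mock lanes and blank digested ones. I can't say that this clone will fail, but success on untreated lysate doesn't settle it, and a longer exposure won't restore a missing epitope.

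An antibody against the cytoplasmic tail avoids that dependence because the tail carries no N-glycans. The tradeoff is that tails differ between splice isoforms, so you would be following one form, most conveniently LAMP-2A. Fibroblasts express it, and comparing the same isoform in mock and digested lanes suits your size question well.

Then there is actin, which runs at 42 kDa, almost on top of the expected product. With ECL, simultaneous probing or leftover actin signal could hide a small shift, or even pass for identical LAMP-2 cores in both lines.

I would add a rabbit antibody against the LAMP-2A tail peptide, validated for mouse westerns, to this month's order. Use it with anti-rabbit HRP on all four conditions, placing the parental and Ras digests next to each other, and report the result as LAMP-2A. Image that blot before applying any actin antibody. I'm fairly confident this will give you bands you can compare, whereas relying on GL2A7 alone risks waiting for another ordering cycle.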